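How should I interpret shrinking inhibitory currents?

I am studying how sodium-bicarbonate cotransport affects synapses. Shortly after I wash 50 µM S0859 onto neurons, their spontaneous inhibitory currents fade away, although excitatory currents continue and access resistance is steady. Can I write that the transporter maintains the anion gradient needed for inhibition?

Measure GABA-A conductance directly before writing that. This concentration of S0859 can silence postsynaptic GABA-A responses within minutes and spare excitation, so vanishing events do not establish a changed gradient. Evidence is sparse, making your own test important.

In tetrodotoxin, with pipette chloride defined and pH strongly buffered, puff isoguvacine at several voltages before and during treatment. Fit I = g(V − E_GABA). A gradient change mainly shifts E_GABA, while receptor block reduces g beyond vehicle rundown. Implicate the transporter only if knockdown or another independent manipulation reproduces the effect while preserving g.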